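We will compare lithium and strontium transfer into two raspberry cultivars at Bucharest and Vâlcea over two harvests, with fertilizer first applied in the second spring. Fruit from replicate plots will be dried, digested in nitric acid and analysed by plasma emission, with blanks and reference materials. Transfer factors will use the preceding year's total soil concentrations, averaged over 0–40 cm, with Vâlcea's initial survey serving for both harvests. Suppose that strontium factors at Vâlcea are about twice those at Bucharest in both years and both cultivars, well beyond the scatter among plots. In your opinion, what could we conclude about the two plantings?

You could conclude that, relative to total soil strontium, the Vâlcea planting transfers about twice as much to its fruit, consistently across these cultivars and harvests.

Reusing Vâlcea's initial survey would matter only if total soil strontium could change substantially in a year. The top 40 cm holds roughly 5,000 tonnes of soil per hectare, which at tens to hundreds of milligrams per kilogram means hundreds of kilograms of strontium. Fertilizer, leaching and harvest typically move a few kilograms at most, so the old survey remains a sound denominator. The gap is also present at the first harvest, when both sites have preceding-year measurements and no fertilizer has been applied.

Agreement between cultivars points to growing conditions at the sites. A larger available fraction of strontium or less competing calcium at Vâlcea would be plausible explanations, and exchangeable strontium, exchangeable calcium and pH would help distinguish them. Because the factors are ratios, use the fruit concentrations themselves to say which planting's berries contain more strontium.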